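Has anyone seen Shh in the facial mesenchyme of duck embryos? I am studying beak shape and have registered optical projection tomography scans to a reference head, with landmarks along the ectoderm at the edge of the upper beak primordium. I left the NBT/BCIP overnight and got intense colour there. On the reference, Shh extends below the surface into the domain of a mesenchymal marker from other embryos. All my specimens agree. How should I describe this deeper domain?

Describe it as a probable mapping artefact for now. Open an original autofluorescence scan and follow the ectoderm through the stained area. If it vanishes, the precipitate has hidden the surface that you were using for registration.

People often assume that this would throw the signal outside the head and so could never explain overlap. However, signal from an obscured epithelium tends to end up in the tissue underneath. Your specimens could all agree simply because they were all stained the same way.

Repeat Shh with a peroxidase-conjugated antibody and fluorescent tyramide, leaving out glutaraldehyde to keep background low. Register on the now visible anatomy and apply that transformation to the signal. Also process known ectoderm-only and mesenchyme-only markers. This behaviour is known from limb buds and has not been quantified, so their overlap is your best estimate of the error in a face.

Expect fluorescence to shrink the deeper domain without giving clean separation. To claim mesenchymal Shh, section an embryo and find signal in the mesenchymal cells themselves. Your existing maps remain useful for showing its general position.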